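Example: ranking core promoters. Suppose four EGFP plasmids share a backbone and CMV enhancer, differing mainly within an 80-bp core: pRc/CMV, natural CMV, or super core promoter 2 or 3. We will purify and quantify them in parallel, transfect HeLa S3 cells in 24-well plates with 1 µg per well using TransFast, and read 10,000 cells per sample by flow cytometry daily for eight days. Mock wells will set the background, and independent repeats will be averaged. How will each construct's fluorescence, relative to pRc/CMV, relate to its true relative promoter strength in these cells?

Fluorescence depends on both how much plasmid reaches the nucleus and how actively each copy is transcribed, so it is worth asking whether one construct could look stronger simply by being delivered better. That would require a consistent difference in size, preparation quality or dose. Here the plasmids are several kilobases long and nearly identical, and they are purified, quantified and transfected in parallel. Lipid complexes form through charge, so changing the sequence of 80 bp, roughly 1–2% of the molecule, should have no appreciable effect on uptake. Chance differences between wells will shrink when independent repeats are averaged.

All four constructs also make the same EGFP, with the same maturation and turnover. The signals will peak and then fade as dividing cells dilute the plasmids, but dividing by pRc/CMV on the same day accounts for that shared decline.

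Each construct's background-subtracted fluorescence relative to pRc/CMV will therefore approximate its true relative promoter strength in HeLa S3 cells, and will rank the promoters correctly wherever their differences exceed the scatter between repeats.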